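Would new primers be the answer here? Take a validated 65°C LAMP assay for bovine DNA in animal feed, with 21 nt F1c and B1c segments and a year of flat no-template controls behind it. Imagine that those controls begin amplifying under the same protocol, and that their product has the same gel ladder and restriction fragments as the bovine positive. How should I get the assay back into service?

**Best answer:** Decontaminate and replace your reagents. The design can stay.

Primer changes are worth trying when a set is slow or prone to background in its own right. In that case, trimming F1c and B1c together from their 5′ ends to about 12-18 nt often helps. But your controls would have a long clean history, and they would now be making the true bovine product. That means target DNA or old amplicon is getting into them. Primers with shorter stems would amplify it too, and you would have to revalidate for nothing.

Discard the open water, master mix and working primer stocks. Clean benches, racks and pipettes with fresh dilute bleach or a compatible DNA-destroying cleaner, and remove the residue. Assemble reactions with filter tips in an area that never sees finished tubes, and keep gel work elsewhere, with its own coats and equipment.

Then run a batch of no-template controls with fresh reagents, adding template to the positive control last. Once the blanks are flat and the positive comes up on time, repeat the affected samples and resume testing with your existing assay.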